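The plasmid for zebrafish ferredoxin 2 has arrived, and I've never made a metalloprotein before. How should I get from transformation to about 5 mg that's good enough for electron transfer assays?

E. coli will assemble the [2Fe-2S] cluster for you, and you can purify in air. First check that your construct lacks the mitochondrial targeting peptide.

1. Transform BL21(DE3) and grow 2 L in TB at 37 °C to OD600 0.8.
2. Add 0.2 mM IPTG and 0.1 mM ferric ammonium citrate, then shake overnight at 20 °C.
3. Lyse cold in 50 mM Tris pH 8, 150 mM NaCl.
4. Follow the brown colour through nickel resin (or dilute threefold for anion exchange if untagged), then gel filtration.
5. Look for peaks near 415 and 455 nm, and pool fractions with the highest A415/A280. Quantify at 415 nm (roughly 10 mM⁻¹ cm⁻¹), which ignores apoprotein.
6. Confirm cytochrome c reduction with NADPH and adrenodoxin reductase, then flash-freeze aliquots.

If the protein is pale, coexpress the isc operon.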